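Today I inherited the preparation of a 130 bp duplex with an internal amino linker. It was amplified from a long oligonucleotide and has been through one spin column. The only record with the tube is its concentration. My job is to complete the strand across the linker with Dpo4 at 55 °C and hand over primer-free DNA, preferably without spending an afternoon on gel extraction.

There is no plasmid to remove, so Exonuclease I can replace the gel. Can I just pipette it into the fill-in? Only if the primers are already undetectable, and one column doesn't establish that. Until I run denaturing PAGE with SYBR Gold, I must assume they are there.

What else would be happening at 37 °C? Weak primer pairings would hold, and Dpo4 would still have dNTPs. I could be making dimers that a single-strand nuclease won't touch, while the fading primer band reassured me. Briefly heating a thermostable polymerase won't help.

So I'll have a column ready when the 55 °C step finishes. With Dpo4 and dNTPs gone, I'll adjust to 1X ThermoPol, add Thermolabile Exonuclease I at 0.5 µl per 100 µl, and allow 4 minutes at 37 °C. The tube waits on ice for its 1 minute at 80 °C. Then I'll use another column, wash twice, and elute in 10 mM Tris-HCl, pH 8.0.

I know of no established safe primer level, so I'll check both sides of the digestion on native and denaturing gels.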